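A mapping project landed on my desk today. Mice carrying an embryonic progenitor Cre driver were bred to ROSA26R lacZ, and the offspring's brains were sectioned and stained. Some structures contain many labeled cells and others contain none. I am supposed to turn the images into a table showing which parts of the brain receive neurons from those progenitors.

A descendant stains only if recombination happened and the reporter stayed on, so my empty structures mean "not detected." I'll examine Cre timing and strength first, as suitable drivers give ROSA26R labeling in most adult forebrain neurons. Findings vary across laboratories, but qualitative evidence suggests unexplained gaps in Fgf8-CreER and Fgf17-CreER lineages, already by E18.5. Wherever absence matters, I'll check ours against a parallel Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross at matching ages and levels. Tau-only label would flag missed neurons. I'll keep ROSA26R for progenitors, which Tau cannot show.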